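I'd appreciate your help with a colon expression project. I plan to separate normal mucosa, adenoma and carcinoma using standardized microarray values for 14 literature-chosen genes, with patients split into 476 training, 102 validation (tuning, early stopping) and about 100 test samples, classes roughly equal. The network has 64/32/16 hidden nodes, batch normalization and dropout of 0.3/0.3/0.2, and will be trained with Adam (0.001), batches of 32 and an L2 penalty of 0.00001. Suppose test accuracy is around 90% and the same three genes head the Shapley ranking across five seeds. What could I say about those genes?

The natural reading is that these three genes contribute most to a classifier that separates the tissues well, at about 90% against a chance level of about 33%.

A network with roughly 3,600 parameters and 476 training samples could memorize noise, which would make its ranking uninformative. But that would show up as poor accuracy on held-out patients, and your test set played no part in tuning or early stopping. With about 100 samples, the uncertainty is roughly six percentage points either way, leaving performance far above chance. Agreement across five seeds also makes a lucky initialization an unlikely explanation for the ranking.

So the reading holds. You can say that, among the 14 candidates, these three were consistently the most influential in a model that classified held-out samples with about 90% accuracy. That is a claim about prediction in these data, and it makes them sensible first choices for follow-up as markers. Show their per-class Shapley values and expression levels to indicate which distinction each supports, and in which direction.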